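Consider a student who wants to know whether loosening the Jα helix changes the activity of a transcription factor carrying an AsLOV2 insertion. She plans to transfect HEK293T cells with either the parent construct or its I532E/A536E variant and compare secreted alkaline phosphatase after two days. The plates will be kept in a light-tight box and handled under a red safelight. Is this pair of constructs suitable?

Trouble with such mutants arises under prolonged illumination. In a Gal4-VP64 insertion in HEK293T-derived cells, I532E/A536E and C450V respond to overnight blue light, although Q513L does not. Laboratories differ in their results, so anyone illuminating these mutants should check them in their own construct.

These plates, however, never receive activating light, and residual photosensitivity cannot affect them. I532E/A536E destabilizes Jα and provides a partial shift toward the lit state, which is what the question requires. The student should compare the two constructs as planned.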